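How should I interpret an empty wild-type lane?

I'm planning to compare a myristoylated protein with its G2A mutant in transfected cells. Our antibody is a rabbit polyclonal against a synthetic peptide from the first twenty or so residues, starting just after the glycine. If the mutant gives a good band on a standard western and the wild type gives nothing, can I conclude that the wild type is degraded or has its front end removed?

Lanes like those can arise with both proteins present and intact, because Gly2-dependent acylation can block a serum raised against a lipid-free peptide. With short Plasmodium calpain fusions in parasites and human cells, one such serum detects the unacylated form and misses the acylated one. That happens despite a polyclonal serum, a denaturing gel and an immunogen that omits Gly2. Myristate is amide-linked and stays attached in SDS.

So an empty lane would not support either conclusion. Your serum won't necessarily fail, but treat it as at risk.

Put YFP on the C terminus of both constructs. Blot with anti-GFP, starting at 1:5,000, to measure total protein. Then strip and reprobe with your serum, starting at 1:250. Divide the serum signal by the tag signal in each lane. A clearly lower ratio for wild type than for G2A means the serum undercounts the wild type.

Make the two tagged constructs, and judge whether wild-type protein is lost from the strength and size of its anti-GFP band.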